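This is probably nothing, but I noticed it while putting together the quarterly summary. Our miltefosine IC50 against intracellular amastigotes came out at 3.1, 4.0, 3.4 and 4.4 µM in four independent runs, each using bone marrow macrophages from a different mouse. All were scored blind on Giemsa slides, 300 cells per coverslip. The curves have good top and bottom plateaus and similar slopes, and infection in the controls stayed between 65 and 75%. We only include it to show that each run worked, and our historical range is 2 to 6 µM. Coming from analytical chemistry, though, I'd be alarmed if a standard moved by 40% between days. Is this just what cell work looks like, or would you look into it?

That is just what cell work looks like, and I wouldn't investigate. Your values average 3.7 µM with a CV of about 16%, which is good for primary macrophages from different mice scored by eye. Twofold differences between runs are routine, and your plateaus, slopes and infection rates all say the assay is behaving.

For the summary, report the geometric mean of 3.7 µM (range 3.1 to 4.4, n = 4) alongside the historical range. It is worth keeping a control chart of log IC50, and looking closer only if you see any of these:

1. A value falls outside 2 to 6 µM.
2. Six or more consecutive runs drift in one direction.
3. The curve shape or control infection rate changes noticeably.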